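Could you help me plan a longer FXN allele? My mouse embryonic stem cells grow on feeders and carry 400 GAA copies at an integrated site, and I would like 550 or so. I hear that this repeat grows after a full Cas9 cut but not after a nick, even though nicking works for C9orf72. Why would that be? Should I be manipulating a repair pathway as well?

The contrast you describe holds in this system, but its cause is unsettled. Cutting both strands next to the tract gives a few percent of clones about 100–240 additional copies, with roughly nine tenths unchanged. A D10A nick gives no gains that can be detected.

One possibility is that the broken end copies its sister chromatid out of register. Nicks might fail because the repeats fold differently, or simply because of the guide or strand chosen. At C9orf72, growth after a break relies at least partly on Rad51 and proceeds without Msh2, but you cannot assume either for FXN. Leave the repair pathways alone, since the enzyme is the choice that matters most.

Here is the plan I would follow.

1. Take wild-type Cas9 and one guide placing the break 13 bp downstream of your repeat.
2. Assemble 122 pmol of protein with 230 pmol of guide RNA, and electroporate the complex into two million cells.
3. Include a mock sample and a D10A sample with that same guide. Other labs' results are mixed, so you need to see the effect in your own cells before expanding the effort.
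4. Transfer the cultures from feeders to gelatin on day two. On day ten after electroporation, pick about 96 colonies per treatment.
5. Run PCR across the tract, with the parent line in a neighboring lane. Your 550-copy target would run 450 bp above the parent. Confirm any larger product with long reads, and record blank lanes as failures to amplify.
6. Read the sequence on both sides of each candidate tract. Cuts leave small indels in most C9orf72 clones, and yours may acquire them too.

One plate can miss such an uncommon event, so go to about 300 cut clones before rejecting the guide. Then bank the confirmed clones closest to 550 copies that have acceptable flanks.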